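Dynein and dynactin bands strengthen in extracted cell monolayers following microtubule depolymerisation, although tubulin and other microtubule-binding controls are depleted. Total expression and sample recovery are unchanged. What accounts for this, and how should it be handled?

Most likely, dynein and dynactin have relocated to the nuclear envelope, which resists extraction without microtubules. Much of both is normally soluble and washes away, and the bands sum everything left on the dish, so recruitment elsewhere can outweigh the loss of the microtubule-bound pool. Your controls suggest that the assay itself is working.

BICD2 and CENP-F pathways normally recruit them to nuclear pores in G2 and prophase, and even brief nocodazole treatment enhances the envelope signal, though the extent may vary with cell type. In cycling cells treated for hours, also consider unattached kinetochores. Depolymerisation arrests cells in mitosis, the kinetochore corona expands and loads dynein and dynactin through RZZ and Spindly, and there are no tracks to leave on. In largely non-dividing monolayers, retention on stalled cargo or within collapsed intermediate filaments and contracted actin becomes more likely.

Imaging separates these fastest. Extract vehicle and treated coverslips exactly as for the blot, keeping an unextracted pair, then stain for dynein intermediate chain or p150Glued alongside a centromere marker and DNA. Nuclear rims indicate the envelope, paired dots or crescents in mitotic cells indicate kinetochores, and cytoplasmic patches warrant Golgi, vimentin and actin co-stains. Count phospho-histone H3-positive cells before and after extraction, since mitotic cells detach easily and only those remaining contribute to your bands.

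If the signal is at kinetochores, shorten treatment to 30 to 60 minutes with about 10 µM nocodazole, prechilling if stable microtubules persist. Envelope recruitment occurs within an hour, so expect that to remain. To reduce both kinetochore and G2 pools, try contact-inhibited cells or a G1 arrest, such as 1 µM palbociclib for 18 to 24 hours in an Rb-positive line, and check that the rims disappear. If the increase survives without rims, try 10 µM Y-27632 to test contractility, and probe for GAPDH to check for incomplete extraction.

Report the result as increased detergent resistance, and avoid using these bands as a measure of microtubule binding or as controls for loading or microtubule loss. The same goes for BICD2 and LIS1, which can rise with them. If binding is your question, use co-sedimentation from lysate cleared of nuclei with paclitaxel-stabilised microtubules, including a no-microtubule control and release with 5 to 10 mM MgATP.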